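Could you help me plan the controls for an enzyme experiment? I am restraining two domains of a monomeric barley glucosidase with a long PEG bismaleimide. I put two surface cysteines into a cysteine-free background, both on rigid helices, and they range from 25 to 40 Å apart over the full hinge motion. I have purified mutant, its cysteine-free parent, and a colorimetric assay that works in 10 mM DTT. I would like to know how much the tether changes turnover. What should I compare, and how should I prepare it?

Use the mutant without crosslinker, in your usual 10 mM DTT, as the unrestrained baseline. That control becomes unreliable when engineered cysteines sit about 4 Å apart, where they can spontaneously form a disulfide that traps the conformation and may resist routine reduction. Yours never come closer than 25 Å, so they cannot bond within the folded protein. Ordinary reducing conditions will do, and you need no series of high DTT concentrations.

1. Reduce one batch of mutant with fresh DTT, because maleimides need free thiols. Desalt it into thiol-free buffer near pH 7 so that leftover DTT does not consume the reagent.

2. Split the batch immediately. Add crosslinker to one half, starting near one molecule per protein, and add the same volume of solvent to the other. Keep the protein dilute to favor links within a single molecule.

3. Incubate both halves identically, quench both with DTT, and exchange them into the same assay buffer containing 10 mM DTT. The finished tether resists this reductant.

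4. Check for linked dimers on a gel, and remove any by size exclusion. Use mass spectrometry with peptide mapping to confirm that the reagent joins both sites. If much of the protein remains unbridged, improve the reaction before measuring rates, since a mixture will understate the effect.

5. Measure protein concentrations again, then collect initial rates at saturating substrate, subtracting a blank without enzyme. Include the cysteine-free parent to see whether the substitutions themselves alter turnover.

6. Divide the tethered enzyme's rate per mole of protein by that of the solvent-treated mutant. Repeat with independent preparations, and report the ratio with its confidence interval.

You can read that ratio directly as the effect of installing the tether.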